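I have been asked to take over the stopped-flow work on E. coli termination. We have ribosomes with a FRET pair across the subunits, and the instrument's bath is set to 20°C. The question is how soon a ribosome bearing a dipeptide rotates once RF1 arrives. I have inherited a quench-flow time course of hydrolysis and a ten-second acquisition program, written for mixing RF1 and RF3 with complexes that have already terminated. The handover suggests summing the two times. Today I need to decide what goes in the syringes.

The ribosome syringe has to contain intact peptidyl-tRNA complexes that have never met RF1. After real termination, rotation appears to be blocked until a slow activation step occurs, and previously terminated material has already been through it. Hydrolysis and peptide departure contribute only about half a second. The suggested sum would therefore give a few seconds where I should expect about 30. Averaging over a cuvette changes none of this.

First, I will mix fresh complexes with enough RF1 to make binding fast, plus RF3 and GTP. I will extend acquisition to about six minutes, sampling at least every 0.1 s, and run a blank without factors to measure bleaching. Ten seconds would show so little of the slow phase that I might call it drift.

Second, I will verify the temperature at the cell. Activation takes under a second at 30°C, so a few degrees matter.

Third, I need separate shots with previously terminated complexes, without recycling factor. An ensemble trace cannot sort first bindings from later ones, and repeated cycling may affect its amplitude.

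Fourth, I will vary RF3 from zero to saturation and fit the mean time to rotation:

τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3])

The activation rate is ka, RF3's dissociation constant is K, and rotation proceeds at k0 without RF3 or k3 with it. The previously terminated sample gets no 1/ka term. Saturating RF3 leaves 1/ka + 1/k3, so I need k3 independently, ideally from single-molecule timing of productive RF3 binding. I can plan with 3 per second.

Finally, I will measure peptide release on this batch to exclude slow chemistry, and use the microscope to check that RF1 leaves about a second after either kind of rotation. With complexes in excess and RF3 saturating, active RF1 divided by the initial release rate should land near my plateau. I want that check because the delay's physical cause is unknown and my stop codon could behave differently.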